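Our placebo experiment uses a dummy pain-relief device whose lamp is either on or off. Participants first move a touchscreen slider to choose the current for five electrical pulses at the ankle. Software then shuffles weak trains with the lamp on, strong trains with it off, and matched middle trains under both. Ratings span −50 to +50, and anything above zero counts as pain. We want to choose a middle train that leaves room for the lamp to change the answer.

Suppose middle-train ratings are roughly normal, with mean m and standard deviation s. The painful fraction is then Φ(m/s), where Φ is the standard normal cumulative distribution. It responds most to the lamp when m is zero.

Sliding to threshold seems to achieve this, but it fixes the rating only while the participant is in charge. Software delivery among strong trains adds some amount b, probably through surprise, loss of control or sensitization. With target t and a reduction r from shortening the train, m = t − r + b. If m is just two thirds of s, about three quarters of trials hurt.

We therefore need r − t = b. Begin with t at −5 or lower under a neutral lamp colour, and use one, three and seven pulses for weak, middle and strong trains. Even this can leave m positive, and b is poorly known, so pilot the shuffled task. If pain reports average well above half, explore two pulses or t = −10, then verify these untested settings and that strong trains still hurt.

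Returning to the slider between blocks tracks drift without cancelling b. Suspect overcorrection when ratings rise with current, and estimate placebo effects from within-person lamp differences.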